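I nearly read a blank patch on a brain activation map as silent cortex. In fact, EEG equipment, probably the cables, can dim an MRI image until the software excludes that region, which is then never tested.

My other reading concerned maize. Requiring a fertility-restoring mutation in all fertile offspring can discard the responsible gene, since some plants owe their fertility to new mutations elsewhere. Both times, an inflexible rule throws out the truth before anyone examines it.

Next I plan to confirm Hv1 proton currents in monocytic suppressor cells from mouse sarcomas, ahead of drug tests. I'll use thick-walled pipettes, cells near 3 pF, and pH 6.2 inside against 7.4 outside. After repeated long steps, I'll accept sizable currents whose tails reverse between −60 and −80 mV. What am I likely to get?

I've also written an absolute rule for marginal signals, so its mistakes will fall on the faintest real ones. "Sizable" is my brightness mask, and the reversal window is my demand for perfect agreement. Currents will often be under 100 pA, and leak will tug reversal from the predicted −70 mV toward zero. I'd probably reject many good cells and doubt that Hv1 was there.

Rescaling, as imagers do, would enlarge my leak too. Instead, I'll give up those criteria and the apparently ill-tolerated steps. Two-second ramps from −60 to +150 mV, each corrected by its own −60 to −30 mV leak fit, will give me readings near +145 mV. For identity, I'll look for a threshold rising reversibly by about 40 mV per unit of bath acidification, then roughly 75% block by 200 µM ClGBI.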